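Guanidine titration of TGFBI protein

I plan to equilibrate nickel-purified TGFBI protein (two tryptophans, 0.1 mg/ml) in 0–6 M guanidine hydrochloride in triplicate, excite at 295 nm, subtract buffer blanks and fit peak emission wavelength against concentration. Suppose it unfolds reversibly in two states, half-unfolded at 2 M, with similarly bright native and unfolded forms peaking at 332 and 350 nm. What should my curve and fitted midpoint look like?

A two-state denaturation fit was designed for signals that add in proportion to the populations, such as ellipticity or fluorescence intensity at a fixed wavelength. Peak wavelength is not strictly such a signal, because the maximum of a summed spectrum depends on the brightness and shape of each component. It is a good approximation when the two bands are similarly bright and broad compared with their separation.

Those conditions hold here. Tryptophan bands are roughly 50–60 nm wide at half height, while these peaks are only 18 nm apart, so mixtures will give a single maximum that moves smoothly. The most serious potential bias, one state outshining the other, is excluded by the stated similar brightness. A somewhat narrower native band could still hold the peak slightly towards the blue. Even an effective weighting of 1.4 to 1 corresponds to only about 0.2 kcal/mol, which would shift the midpoint by roughly 0.1 M for an assumed m-value of 2 kcal/mol/M. A shift of 0.5 M would require about a fivefold imbalance.

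Locating the top of a broad band also introduces reading error. However, 0.1 mg/ml should provide ample signal, and blank subtraction removes the water Raman band near 328 nm. An uncertainty of roughly 1 nm is small against an 18 nm transition and should move the fitted midpoint by only a few hundredths of a molar across a well-sampled titration.

The curve should therefore be a single sigmoid, starting near 332 nm, passing through about 341 nm close to 2 M and levelling off near 350 nm. The fitted midpoint should be about 2 M, probably within roughly 0.1 M. Peak wavelength is adequate for this purpose, although fixed-wavelength intensities from the same spectra would be preferable for extracting a precise m-value or unfolding free energy.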